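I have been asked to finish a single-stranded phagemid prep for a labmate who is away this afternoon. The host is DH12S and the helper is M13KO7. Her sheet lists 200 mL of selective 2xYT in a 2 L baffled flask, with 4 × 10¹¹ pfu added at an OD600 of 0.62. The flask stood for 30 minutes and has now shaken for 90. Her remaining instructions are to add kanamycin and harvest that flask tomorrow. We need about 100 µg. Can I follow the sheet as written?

With this host and helper, I would worry if the phage had gone into a thin culture, around OD600 0.05–0.1, or if the infected cells were about to seed a larger volume. Yield follows the number of cells infected at the outset, and later growth cannot be trusted to add to it.

Her reading was 0.62, however, and the culture is already at its harvest volume. The flask held 0.62 × 8 × 10⁸ × 200, or about 10¹¹ cells, so each had roughly four helper particles available. Nothing needs changing.

I will add kanamycin to 75 µg/mL and shake overnight at 37 °C. Since labs have mixed results with these conditions, I will confirm production tomorrow by digesting the particles from 1 mL with SDS and proteinase K and looking for a strong band on 0.7% agarose. Then I will precipitate the cleared, filtered supernatant with PEG and salt, lyse the particles, and purify by anion exchange as usual. One good flask should comfortably cover our needs.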